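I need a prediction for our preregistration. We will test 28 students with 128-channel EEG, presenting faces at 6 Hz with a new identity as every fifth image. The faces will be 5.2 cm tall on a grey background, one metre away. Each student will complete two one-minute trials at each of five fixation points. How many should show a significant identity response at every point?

Converted to visual angle, your images are only about 3° tall, and each is replaced within a sixth of a second. When similar objects are shown so small and so quickly, the response to their differences can fade, possibly because there is too little time to resolve what separates them.

In your design, that fading affects the oddball response, and a single miss removes a student from your count. The total will understate how many can discriminate faces at every point.

Expect about four of the 28, or one in seven, although that figure is rough. Around three quarters will probably pass at some points and fail at others, so having the whole face near the fovea will not buy you uniform results.

I would change the display before registering. Detection climbs until faces are about 6.7° tall and gains little thereafter. At one metre, that calls for a face height of at least 11.7 cm. With that change, predict roughly 17 to 20 students significant throughout, and give 12 as a conservative estimate, from 28 multiplied by 0.85 to the fifth power.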